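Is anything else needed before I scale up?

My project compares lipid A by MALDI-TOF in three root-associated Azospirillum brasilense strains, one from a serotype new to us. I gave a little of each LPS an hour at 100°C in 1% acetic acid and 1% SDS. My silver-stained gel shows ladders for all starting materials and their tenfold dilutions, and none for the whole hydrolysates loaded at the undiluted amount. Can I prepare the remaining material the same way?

Yes, go ahead with the same recipe for all three.

An unfamiliar strain causes trouble when its LPS withstands the usual hydrolysis, possibly because its core differs. Only part of the lipid A is then freed, and a convincing spectrum may misrepresent the whole. The sign is an O-antigen ladder that persists after heating. That would call for a time course at progressively higher acid and SDS, followed by confirmation with another hydrolysis method.

Your treated lanes have no ladder, while a tenth as much starting material is still visible. You also loaded whole hydrolysates, so intact LPS was not simply discarded during extraction. This indicates around 90% cleavage or better in every strain, including the new serotype. A different serotype can cleave perfectly normally, and stronger treatment here would only risk damaging the lipid A.

Keep the concentrations, temperature and hour of heating unchanged, then extract and acquire your spectra. Make the ordinary inspection for degradation, such as lost acyl chains, before interpreting differences, and state the conditions in your methods.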